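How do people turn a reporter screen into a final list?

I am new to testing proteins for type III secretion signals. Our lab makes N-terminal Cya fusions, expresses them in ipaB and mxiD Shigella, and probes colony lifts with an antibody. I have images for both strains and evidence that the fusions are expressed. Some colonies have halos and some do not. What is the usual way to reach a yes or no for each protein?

Best answer: A lift can give you a yes, when the halo appears with ipaB and not mxiD. A no requires liquid culture, because plenty of exported fusions never show a halo. With a promising candidate list, plates alone might cost you around a third of your hits, though this varies between sets.

Take everything that was not a yes and grow both strains to exponential phase. Run anti-Cya westerns on pellets and on supernatants concentrated about 25 times relative to them. Reprobe every construct: cAMP receptor protein outside the cells indicates lysis, and missing IpaD in the ipaB supernatant means you have not shown working secretion.

Next, weigh what came out against what was made. Use (S/c)/(S/c + P), taking S and P from unsaturated supernatant and pellet bands. If the supernatant lane represents 25 times as much culture, c is 25, so equally dark bands mean only about 4% was released. Nobody has validated a cutoff, so include known secreted and non-secreted fusions.

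Say yes to a clear share from ipaB only. Say no when an expressed fusion stays inside, or a very abundant one sheds just a trace. Reserve judgment if expression or controls fail, or mxiD releases it too.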